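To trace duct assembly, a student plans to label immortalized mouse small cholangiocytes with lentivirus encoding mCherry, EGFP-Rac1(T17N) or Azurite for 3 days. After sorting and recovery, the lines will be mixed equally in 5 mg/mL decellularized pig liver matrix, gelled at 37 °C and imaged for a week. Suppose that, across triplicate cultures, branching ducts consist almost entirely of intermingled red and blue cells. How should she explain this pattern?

I start with what colour mixing relies on: the labels must be neutral, so that the populations behave alike. That is reasonable for mCherry and Azurite, but the green construct carries Rac1(T17N), a dominant-negative mutant. It ties up the exchange factors that activate endogenous Rac1, which epithelial cells use to protrude, migrate through matrix, form junctions and orient their polarity. Inhibiting it can also reduce proliferation and survival. Sorting for green selects cells expressing the inhibitor, so I would expect an effect large enough to keep most of them out of ducts.

Could transduction, sorting or fluorescent protein expression have disabled the line instead? That damage would have to be nearly complete and confined to green cells. The red and blue cells underwent the same handling and still build ducts, and EGFP itself is usually well tolerated. A bad green preparation is possible, but it is much less likely than the mutant doing its known job.

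I also wonder whether green cells could be present but overlooked, since a Rac1 fusion may be dimmer than a free fluorescent protein. They were bright enough to sort, however, and an invisible third of the population would leave conspicuous unlabelled gaps in the ducts. A nuclear counterstain would expose those.

She should explain the missing green cells as the likely result of Rac1 inhibition, acting mainly within the cells that express the mutant, since their neighbours still form ducts. The intermingled red and blue cells indicate that ducts assemble from multiple founders. The pattern alone cannot tell her whether green cells fail to migrate, adhere, divide or survive, so I would count them over the week and see whether they persist outside the ducts as single cells or small clusters. An EGFP-only line should restore three-colour ducts, and it is the line she needs if her aim is simply to trace assembly.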